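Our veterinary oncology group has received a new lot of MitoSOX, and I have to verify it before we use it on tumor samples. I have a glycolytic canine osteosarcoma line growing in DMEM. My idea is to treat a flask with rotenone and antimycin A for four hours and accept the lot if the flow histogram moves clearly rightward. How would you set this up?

Treat the cells without glucose, or you might reject good dye. Glycolytic cells can stay near baseline with either high-dose inhibitors or starvation, yet brighten markedly with both.

After two warm PBS rinses, give 0.5 µM rotenone plus 100 µM antimycin A for four hours in glucose-free DMEM supplemented normally but with dialyzed serum. Stain for 30 minutes with 5 µM MitoSOX, still without glucose, then wash and compare live-cell medians.

Reports conflict, and your canine line may differ. Using the old lot, first check treated and vehicle cells both fed and starved.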